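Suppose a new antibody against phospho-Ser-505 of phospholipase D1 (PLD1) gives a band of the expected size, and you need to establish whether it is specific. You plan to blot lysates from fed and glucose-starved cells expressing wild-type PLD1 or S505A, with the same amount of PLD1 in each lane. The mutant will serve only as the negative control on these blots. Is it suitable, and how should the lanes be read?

The alanine mutant is suitable. The choice of residue matters when a mutant's lipase activity, or something that depends on it, is being measured. S505A may be inactive even without stimulation, although the support for this is anecdotal, and an inactive enzyme cannot show whether phosphorylation drives activation. Such experiments use S505Q, which keeps basal activity. Here the mutant only has to be present on the membrane and lack a phosphate at position 505. With PLD1 loading matched, its catalytic activity has no bearing on the result.

Check the antibody in the usual way.

1. Sequence both constructs to confirm that they differ only at the intended codon.
2. Express wild type, S505A and empty vector in parallel. Keep one set of cells fed, and remove glucose from the other to activate AMP-activated protein kinase (AMPK), which phosphorylates this site.
3. Lyse the cells in cold buffer with protease and phosphatase inhibitors so that the phosphate survives handling.
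4. Probe for phospho-Ser-505 and for total PLD1, using exposures that do not saturate. Divide each phospho signal by its total PLD1 signal.
5. Probe for phosphorylated acetyl-CoA carboxylase to confirm that starvation activated AMPK.
6. Treat a portion of starved wild-type sample, prepared without phosphatase inhibitors, with phosphatase, and run it beside a mock-treated portion. This distinguishes recognition of the phosphate from recognition of the unmodified serine.

A specific antibody gives a wild-type band that strengthens with starvation and disappears after phosphatase treatment, while the S505A lanes stay near the empty-vector level. A faint band shared with empty vector may be endogenous PLD1. A strong band in the mutant lanes suggests binding to something other than phospho-Ser-505, so adjust dilution and blocking or try another antibody.

Keep S505A as the negative control, and accept the antibody if the signal requires both Ser-505 and phosphate.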